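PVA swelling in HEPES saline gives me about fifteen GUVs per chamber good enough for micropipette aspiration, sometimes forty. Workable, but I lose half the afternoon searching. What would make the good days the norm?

My best bet is that plenty of good vesicles grow, but most stay on the gel or float out of focus. Unless you already do so, swell in HEPES saline plus 100 mM sucrose, then dilute into three volumes of the same saline with glucose. Make the outside about 10 mOsm higher to leave slack for aspiration. After 20 minutes, the large vesicles will be gathered on the floor.

To find any remaining losses, inspect the gel under phase contrast before and after harvesting:

- If vesicles stay attached after an hour of swelling, gently pipette 200 µl up and down just above the gel and collect with a cut tip. In saline they tend to grow as crowded domes, so tapping releases clusters, while sonication damages them.
- If growth is sparse or patchy, suspect uneven films. Spread 5% PVA thinly on plasma-cleaned glass and dry for 30 minutes at 50°C. Sweep 1 mg/ml lipid across it until dry, then apply vacuum for two hours. Start with 5 µl per 22 mm circle, so vesicles grow apart and lift off singly.
- If they detach but never turn up, they are probably bursting on the glass. Coat the chamber with 1 mg/ml beta-casein for 20 minutes and rinse.

Grow two or three coverslips at once and harvest the best, so one poor film can't cost you the afternoon. If the chamber is still sparse, let the pooled harvest settle in a tube of glucose saline for an hour and load from the bottom.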